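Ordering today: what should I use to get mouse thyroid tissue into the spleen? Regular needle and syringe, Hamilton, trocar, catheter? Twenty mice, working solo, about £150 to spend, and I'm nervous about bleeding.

I'd use ordinary 20G needles as miniature trocars, with a blunt stainless wire about 0.5 mm thick as the plunger. That delivers fragments with almost no fluid or dead space. Order a box of needles, some 23G with 0.3 mm wire as a fallback, absorbable gelatin sponge and sterile cotton swabs, which should fit your budget. Choose wire you can autoclave.

Cut pieces of about 0.7 mm, which will squeeze into the 0.6 mm bore. Don't mince to suit a finer needle, as pieces around 0.2 mm can disappear, probably from follicle damage. That varies between labs, so check take in your first few mice at four weeks.

Keep the pieces moist, and load them into the tip before opening the mouse. Through a left flank incision, ease the spleen onto damp gauze by its attached fat. Enter at a shallow angle near the lower pole and advance about 5 mm along the long axis, away from the hilum. Hold the wire still and draw the needle back over it, leaving the tissue in the track.

Have the sponge cut beforehand, press it on gently for two minutes as you withdraw, and watch for another minute after returning the spleen. Check the needle for leftover tissue.

A Hamilton with a 26G or 27G needle is better for dissociated cells or follicles in 10 to 20 µL, but fragments clog it. A regular syringe loses tissue in the hub, commercial trocars are mostly too wide, and a catheter is awkward solo. Practise on a cadaver, then do four or five mice per session. If the first mice bleed, drop to 0.5 mm pieces through the 23G. If bleeding remains troublesome and the site is negotiable, use the kidney capsule.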